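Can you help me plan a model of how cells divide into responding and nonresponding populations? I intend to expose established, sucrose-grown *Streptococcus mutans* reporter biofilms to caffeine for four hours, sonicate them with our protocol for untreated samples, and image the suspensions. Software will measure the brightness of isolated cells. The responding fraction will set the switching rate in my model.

Check dispersal before fitting anything. Caffeine makes sucrose-grown biofilms of one laboratory *S. mutans* strain resist sonication. If yours behaves similarly, the software will skip cells trapped in aggregates, and your rate could rest on an unrepresentative subset.

Examine suspensions and growth surfaces from about three treated and three untreated biofilms. If either group disperses poorly, first try extending sonication gradually, monitoring clumps, fluorescence and plate counts in both. Give every sample the shortest routine that disperses the harder group without costing viability. If none works, measure the reporter in intact biofilms.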